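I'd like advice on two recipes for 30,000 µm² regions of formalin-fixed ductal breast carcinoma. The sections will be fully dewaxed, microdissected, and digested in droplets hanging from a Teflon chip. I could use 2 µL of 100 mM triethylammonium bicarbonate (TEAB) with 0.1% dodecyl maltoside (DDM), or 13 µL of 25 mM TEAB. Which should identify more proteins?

Leftover paraffin needn't influence the choice, as you are dewaxing fully.

Your first recipe is built around defending a tiny sample from its container. Defences of that sort pay off when the container takes a lot, but can leave you worse off when it takes little. A hanging droplet probably surrenders little protein to Teflon, so DDM may cost you the coverage it was meant to preserve.

In practice, identifications in this format can drop as DDM increases, without any benefit even at low doses. Why is still an open question. Separately, about 25 mM TEAB tends to work better than 100 mM.

Start with your second recipe. Cover each region with 13 µL, invert the chip over a prechilled plate, and heat at 90 °C for 40 minutes before cooling and digesting. Because the detergent penalty isn't seen everywhere, confirm it on at least five matched regions with DDM and five without. Hold both groups at 13 µL and 25 mM, and search them separately, so that any difference can be assigned to the detergent.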